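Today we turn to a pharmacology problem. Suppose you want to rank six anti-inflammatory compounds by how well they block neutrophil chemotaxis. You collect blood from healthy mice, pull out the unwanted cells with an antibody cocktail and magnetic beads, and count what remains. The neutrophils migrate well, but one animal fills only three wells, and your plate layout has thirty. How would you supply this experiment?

Most people would bleed more mice and clean up the blood with a slow spin, but that spin removes only free platelets. Many mouse neutrophils have platelets stuck to them, and these aggregates are recovered poorly, probably because they leave with the unwanted cells. Mobilizing neutrophils with AMD3100 leaves that loss in place and changes the population you test.

The place to act is in the donor. Once you have ethical approval, give about 2 µg/g of platelet-depleting anti-GPIbα intravenously, and wait several hours to a day. Handle the mice gently, since they now bleed easily. Check by CD41 staining that more than 90% of platelets are gone, then bleed terminally and select as before.

You might fill two or three times as many wells per mouse. That estimate is uncertain, and although no effect on later assays has been reported, you should run isotype controls. Divide the neutrophils you recover by the number you started with, and keep the method if this fraction rises while CD62L, CD11b and migration stay unchanged.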